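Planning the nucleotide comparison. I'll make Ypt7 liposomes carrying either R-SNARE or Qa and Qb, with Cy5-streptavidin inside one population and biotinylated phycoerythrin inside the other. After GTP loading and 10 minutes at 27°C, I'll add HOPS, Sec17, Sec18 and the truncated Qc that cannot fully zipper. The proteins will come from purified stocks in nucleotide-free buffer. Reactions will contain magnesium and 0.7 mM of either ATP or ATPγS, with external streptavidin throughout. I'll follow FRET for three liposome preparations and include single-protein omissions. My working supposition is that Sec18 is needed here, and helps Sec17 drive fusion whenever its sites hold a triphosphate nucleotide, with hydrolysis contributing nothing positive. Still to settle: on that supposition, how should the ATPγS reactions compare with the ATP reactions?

Let's ask what each nucleotide does besides occupying Sec18. With magnesium, both supply the triphosphate-bound state. ATP also lets Sec18 turn over and dismantle SNARE complexes, which could remove partly zippered trans complexes. ATPγS largely prevents that. Since our liposomes start with R separate from Qa and Qb, there are no complete cis complexes needing hydrolysis to free them.

Could ATPγS work merely by blocking hydrolysis of leftover ATP? With purified stocks in nucleotide-free buffer, carryover should be roughly at protein concentrations, far below 0.7 mM. ATPγS would therefore occupy the exchangeable sites itself, and any tightly retained ATP is common to both arms.

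Commercial ATPγS does contain some ADP, but a fresh stock should leave the triphosphate in large excess. Neither nucleotide should displace GTP from guanine-specific Ypt7 or appreciably disturb the dyes, and external streptavidin suppresses leakage signals in both arms.

On our supposition, then, ATPγS should support fusion at least as well as ATP. We expect similar FRET rates, or faster fusion with ATPγS if hydrolysis costs us trans complexes, and omitting Sec18 should sharply reduce both. Clearly weaker fusion with good ATPγS would count against the supposition.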